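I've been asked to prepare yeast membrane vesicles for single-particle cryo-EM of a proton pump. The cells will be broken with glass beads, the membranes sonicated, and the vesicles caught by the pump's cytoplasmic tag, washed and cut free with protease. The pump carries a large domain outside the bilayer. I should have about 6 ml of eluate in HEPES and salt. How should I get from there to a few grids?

The obvious worry is that the membrane will hide the protein, but that large protruding domain gives me something to pick and align.

What needs thought is that my sample comes out of a crude mixture by binding alone, and must then shrink about two-hundredfold. Binding enriches a target without excluding every passenger. Passengers that can't be seen singly may together raise an image's background, and a concentrator keeps any that exceed its cutoff.

For me, those would probably be yeast proteins, bits of membrane and some protease. I'd get faint particles and might decide that the pump is too flexible to average. Affinity-purified vesicles from cultured cells can image badly despite thorough washing, and size exclusion can help greatly. That rests on one ion channel, so for yeast it is a suspicion to test.

I'll reduce the eluate to 0.5 ml in a 100 kDa filter, spin at 10,000g for 2 minutes and save a little. The rest goes over a Superose 6 Increase 10/300 in elution buffer at 4 °C. I want the void peak, near 8.5–9 ml, because it leaves behind whatever enters the beads. I'll concentrate that to roughly 30 µl and freeze at once, alongside the saved portion at the same vesicle concentration. If the suspicion is right, the void sample should give better contrast and class averages in equally thick ice.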